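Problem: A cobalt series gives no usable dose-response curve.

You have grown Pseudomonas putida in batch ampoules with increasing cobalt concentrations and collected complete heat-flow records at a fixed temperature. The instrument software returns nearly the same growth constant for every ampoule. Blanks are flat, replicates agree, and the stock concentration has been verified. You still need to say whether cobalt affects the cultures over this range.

The usual first move is to repeat the run with more cobalt. That may eventually depress the growth constant, but it can overlook effects already recorded. The constant normally comes from early exponential growth, where changes in maximal rate and nutrient affinity can offset one another. Later metabolic phases, which may be more sensitive, go unscored.

Before using more ampoules, examine both properties in every phase.

1. **Change the axes.** Display heat flow P versus integrated heat H. Look for curves that start together and then separate.

2. **Mark the phases.** Let peaks and shoulders guide you. Treat phases as adjoining stretches, never as a sum, and carry H forward throughout. Remove transition regions and stress-related tails.

3. **Assign the model.** Use P = r0·H·(H0 − H)/(H0 − H + Hf) for each stretch. Here r0 is the rate at nutrient saturation, H0 is the extrapolated exhaustion point, and Hf is the half-saturation constant in joules. Add any significant inoculum's heat equivalent to the leading H.

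4. **Find the parameters.** Locate the maximum (Hm, Pm). Sweep s between 0.5 and 1, with H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Choose the closest fit, testing adjacent peak coordinates too.

5. **Verify them.** Aim for a residual standard deviation within about 1.5% of peak power. Compare the first phase's initial slope with r0·H0/(H0 + Hf). Perturb the fitted interval and peak height, allowing that later phases may shift by up to a fifth. Estimates of r0 and Hf are unreliable near s = 0.5, and phases peaking before H0/2 should not be fitted.

6. **Map the doses.** For corresponding phases, plot x = Hf,control/(Hf,control + Hf,dose) horizontally and y = x·r0,dose/r0,control vertically, linking successive concentrations. Relative to (0.5, 0.5), points directly below have lost maximal rate, points toward the origin have lost affinity, and points alongside show compensation. Higher points show stimulation.

List x and y for all phases, and specify the phase and quantity behind any IC50. An affinity shift does not identify a mechanism. Transfer of this analysis between laboratories is untested, so make sure your own replicates reproduce each displacement.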